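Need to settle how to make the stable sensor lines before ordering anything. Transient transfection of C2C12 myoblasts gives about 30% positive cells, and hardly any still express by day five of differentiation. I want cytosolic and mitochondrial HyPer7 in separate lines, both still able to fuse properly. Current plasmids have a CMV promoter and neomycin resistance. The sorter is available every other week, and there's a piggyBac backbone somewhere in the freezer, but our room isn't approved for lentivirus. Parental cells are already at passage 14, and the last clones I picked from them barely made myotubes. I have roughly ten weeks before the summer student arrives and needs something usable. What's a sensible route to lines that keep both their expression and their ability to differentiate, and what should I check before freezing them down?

Use piggyBac and sorted pools, since C2C12 clones often fuse poorly.

1. In weeks 1 and 2, obtain low-passage cells and confirm fusion. Subclone both sensors under CAG or EF1α, since CMV can silence. Check that you have transposase plasmid.
2. In weeks 3 and 4, cotransfect at about 3:1 transposon to transposase, then select using the backbone's marker. Stay below 60% confluence.
3. In week 5 or 6, sort at least 50,000 moderate expressers per line. Book now, and freeze unsorted backups.
4. In weeks 7 and 8, differentiate in 2% horse serum. Compare myosin staining and fusion index with parental cells, and check day-five expression, mitochondrial localization, response to 100 µM peroxide and mycoplasma.
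5. Bank early passages and test a thaw. If fusion suffers, sort dimmer cells from your backups.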